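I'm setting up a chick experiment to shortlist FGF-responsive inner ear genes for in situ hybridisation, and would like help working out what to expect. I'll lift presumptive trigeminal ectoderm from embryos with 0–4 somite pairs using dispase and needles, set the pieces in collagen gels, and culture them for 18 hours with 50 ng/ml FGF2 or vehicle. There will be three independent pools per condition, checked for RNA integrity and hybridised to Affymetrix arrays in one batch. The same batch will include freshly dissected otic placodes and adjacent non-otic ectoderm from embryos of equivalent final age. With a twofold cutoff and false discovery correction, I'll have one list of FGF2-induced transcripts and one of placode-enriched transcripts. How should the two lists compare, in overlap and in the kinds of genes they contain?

At 0–4 somites, presumptive trigeminal ectoderm belongs to the preplacodal region, whose cells share a broad placodal competence. FGF pushes it towards an early otic-epibranchial progenitor state. Using it as a stand-in would hide responsive genes if it were already committed to another fate, but this early it is not, and it readily turns on Pax2 in response to FGF2. It is a suitable test tissue.

FGF supplies only the first step, however. A placode in the embryo also receives Wnt, Notch and other inputs that advance its otic identity, and your explants lack the neighbouring hindbrain and mesoderm.

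Expect a real but partial overlap, probably a minority of each list. Shared transcripts should include early progenitor markers such as Pax2 and FGF targets such as Sprouty genes. The placode-only group should contain later otic genes and those needing additional signals, while the FGF2-only group should lean towards general growth, feedback and matrix responses. Take the intersection forward first for in situ hybridisation.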